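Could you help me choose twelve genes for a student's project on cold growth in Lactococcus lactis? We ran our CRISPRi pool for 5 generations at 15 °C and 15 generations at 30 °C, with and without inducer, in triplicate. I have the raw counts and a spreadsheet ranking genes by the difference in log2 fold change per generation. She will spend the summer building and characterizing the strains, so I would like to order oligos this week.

Rebuild the ranking before ordering. Severe knockdowns can bottom out in both screens, and your division then makes them look three times as costly in the cold. She could spend her summer on ordinary essential genes.

Plot warm against cold log2 fold changes. If the smoothed trend is straight with slope three, your scaling stands. Otherwise, proceed as follows.

For well-covered guides, calculate strain doublings as n = m + log2((x + 0.5)/b). Here m is culture generations, x is induced counts per million, and b is the matching uninduced mean. Combine both temperatures' induced samples and obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess"). Replace induced counts with b × 2^(n* − m), scaled to each original total and rounded.

Plot again before fitting ~ condition * exposure in DESeq2. A slope near one calls for an induction indicator, while a slope near three calls for generations of induction.

Choose twelve genes with large, significant interactions toward cold sensitivity, excluding guides at the count floor at both temperatures. Have her measure growth rates first, because evidence for this correction is limited and it could hide a library-wide effect of cold.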